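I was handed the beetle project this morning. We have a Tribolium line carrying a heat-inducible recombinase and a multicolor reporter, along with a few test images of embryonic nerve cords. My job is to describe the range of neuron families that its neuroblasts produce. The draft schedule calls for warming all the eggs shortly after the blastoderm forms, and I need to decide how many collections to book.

I shouldn't assume that early warming marks every future neuroblast. In fly nerve cords, Flybow appears to recombine after delamination, often following the first division, so late neuroblasts are undersampled and the oldest neurons often go unmarked. The remedy there is to shock separate batches at stages 5–8 and stage 11. Beetles may differ, so I'll pulse one batch near their earliest delamination and another near their latest, then compare lineage tallies. For rare lineages, I'll retime before collecting more. I'll also check against DiI-labeled neuroectodermal clones before calling any family complete.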